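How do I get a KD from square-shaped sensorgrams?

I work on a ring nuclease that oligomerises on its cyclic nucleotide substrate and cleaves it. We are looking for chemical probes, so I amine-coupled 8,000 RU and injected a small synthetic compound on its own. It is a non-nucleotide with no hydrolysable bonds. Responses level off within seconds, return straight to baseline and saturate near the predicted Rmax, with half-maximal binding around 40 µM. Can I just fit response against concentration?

Yes, a steady-state fit is the right analysis. Subtract the reference channel and buffer blanks, and apply solvent correction if you used DMSO. Average the flat part of each injection, then fit Req = Rmax × C/(KD + C). Include replicates and, if solubility allows, concentrations from about a tenth of the KD to ten times it. Do not quote rate constants for transitions too fast to resolve.

With this class of enzyme, heavy loading becomes a concern when the injected molecule both brings subunits together and gets cut by them. Product release then masquerades as dissociation and makes binding look too weak. The remedy there is to thin the surface until KD plateaus and compare it with an uncleavable version of the ligand.

You are injecting only a compound that the nuclease has no means of cutting, so there is no turnover to add to its off-rate. Keep your 8,000 RU surface, which provides the signal that a small analyte needs, and report the fitted KD with its uncertainty.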